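Dear student,

When does an average describe its members badly? People watching their own hand and a rubber one being brushed can feel touch on both and own both. A wrong-sided rubber hand weakens ownership but largely spares touch, so a combined rating understates the change.

Likewise, drug nanocrystals can keep a steady mean size while a few large needles grow, probably fed by dissolving fine particles. The needles can also escape sampling altogether. In both cases, an unchanged part masks a changed one.

That brings me to your plan.

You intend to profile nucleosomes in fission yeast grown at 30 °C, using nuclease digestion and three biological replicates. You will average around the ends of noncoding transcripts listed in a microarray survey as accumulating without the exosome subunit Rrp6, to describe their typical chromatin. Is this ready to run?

Your list could hide its own needles: entries unlike the rest, whose strong feature would appear as a faint property of the class. In budding yeast, RNA-seq fails to confirm about a fifth of such array-defined transcripts, and these, probably misclassified, dominate the average 3′ nucleosome dip. For your species, this remains a suspicion.

You cannot spot doubtful entries under a microscope, so add a test of their defining response. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells under your conditions. Start with a sustained twofold rise as confirmation, try nearby cutoffs, and leave faint entries undecided. Profile confirmed and unconfirmed sets separately, and describe the class from the confirmed one.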